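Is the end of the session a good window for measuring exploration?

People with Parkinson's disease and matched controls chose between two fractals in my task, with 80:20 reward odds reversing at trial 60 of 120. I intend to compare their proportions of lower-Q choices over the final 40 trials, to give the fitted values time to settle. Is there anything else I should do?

Yes, check for habit, which can persist dozens of trials after values settle. In your window, choosing the lower-Q fractal mostly means choosing the earlier favourite, so a more habitual group will look more exploratory.

Find each person's pre-reversal favourite. Across all post-reversal trials, report lower-Q choice rates towards and away from it, with denominators. Also compare groups on the pre-reversal plateau, where habit and value agree. If patients differ only by returning to their favourite after reversal, you can't claim more exploration, because habit or slow relearning could explain that.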